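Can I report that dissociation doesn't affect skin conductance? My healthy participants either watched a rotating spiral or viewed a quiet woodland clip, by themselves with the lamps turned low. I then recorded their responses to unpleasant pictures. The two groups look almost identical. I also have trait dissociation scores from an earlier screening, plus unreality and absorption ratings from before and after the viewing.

Not yet, because your woodland group may have dissociated too. Just watching nature footage alone in a dim room can bring on feelings of unreality in people with average or high trait scores, masking a real effect. Calculate after minus before for that group's unreality ratings, and examine it at low, average, and high trait levels. Any clear rise makes your null inconclusive. Next time, have controls read a factual article, keeping room, lamps, and duration identical. Check them the same way, since support for reading is limited and it can still increase absorption.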